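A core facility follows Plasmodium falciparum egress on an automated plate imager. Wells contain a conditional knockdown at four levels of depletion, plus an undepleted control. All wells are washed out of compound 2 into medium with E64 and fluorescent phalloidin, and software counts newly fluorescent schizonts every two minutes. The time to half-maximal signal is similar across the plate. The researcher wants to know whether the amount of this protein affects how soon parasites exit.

**Question 1. Every well received the same medium. Does the plate show that depletion leaves timing unchanged?**

It does not. Besides preventing host cell rupture, E64 can make vacuole rupture and poration about twice as late and much more variable, whichever instrument records them. Equal treatment need not cancel this bias. If the protein acts through a protease that E64 inhibits, the drug may remove the very difference being sought.

**Question 2. How should the plate be rerun?**

Omit E64 from every well used for timing. Give mature schizonts a matched hold of 4–6 hours in 1 µM compound 2, wash into 37°C medium with phalloidin, and measure each well from its own washout. Load few enough wells to start at a fixed delay within about 4.5 minutes. Record a pilot to about 30 minutes, and let those wells determine the final window.

Add transmitted light images to score host rupture. With DIC, vacuole rupture appears as an abrupt loss of contrast with clearer, moving merozoites. Two-minute intervals will usually miss poration, which precedes bursting by seconds, so either image faster or report host rupture as its upper bound.

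Retain cells already ruptured at the first visit as events at or before that time, since discarding them penalizes fast wells. Report the proportion that never ruptures, and confirm abnormal morphology in parasites never given PKG inhibitors.

**Question 3. What are E64 wells still good for?**

As a separate arm, they show whether poration occurs and whether a phenotype needs cysteine protease activity. They also provide a local check, which matters because results vary between labs and the evidence for masking is thin. Across independent plates, calculate knockdown time minus control time for the same event, with and without E64, and test whether those differences differ. Dividing the original times by two cannot replace this comparison.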